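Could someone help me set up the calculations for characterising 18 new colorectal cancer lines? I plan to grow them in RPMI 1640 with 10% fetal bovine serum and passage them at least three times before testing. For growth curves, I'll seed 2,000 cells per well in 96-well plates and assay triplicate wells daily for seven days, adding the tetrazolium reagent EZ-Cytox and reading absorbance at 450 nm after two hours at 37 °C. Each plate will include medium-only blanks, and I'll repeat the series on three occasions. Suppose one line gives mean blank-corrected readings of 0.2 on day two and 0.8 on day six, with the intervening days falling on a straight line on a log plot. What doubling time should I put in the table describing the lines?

I'm comparing day six with day two in the same line, so the amount of dye each cell reduces cancels, provided it stays constant. The blanks remove the medium's contribution, and the two-hour incubation is the same throughout.

Could crowding change the signal per cell or saturate the assay? Starting from 2,000 cells and reaching an absorbance of only 0.8, I wouldn't expect much compression. It would also tend to flatten the later points, whereas these stay straight on the log plot.

I also wonder about mycoplasma, which can alter metabolism and dye reduction. A constant proportional effect would cancel. To turn one true doubling into an apparent two, the signal per cell would have to double smoothly over four days, which seems unlikely. Infection could really slow growth, and that wouldn't cancel, but nothing here suggests it. Routine testing of new lines covers that possibility without giving me a reason to adjust this number.

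The rise from 0.2 to 0.8 is fourfold, or two doublings in 96 hours, so doubling time = 96 × ln 2 / ln 4 = 48 hours. I'd enter 48 hours, noting that it was estimated by tetrazolium assay during exponential growth on days two to six.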